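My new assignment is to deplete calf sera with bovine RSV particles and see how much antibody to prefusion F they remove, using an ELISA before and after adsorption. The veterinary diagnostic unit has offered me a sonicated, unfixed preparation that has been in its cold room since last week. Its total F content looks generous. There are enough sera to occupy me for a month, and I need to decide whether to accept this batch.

Total F cannot tell me whether this batch will work. On human RSV A2, prefusion F can be scarce after sonication and nearly gone after three refrigerated days. If bovine virus behaves similarly, poor depletion would falsely suggest that the calves lack these antibodies. I cannot assume the same rate, so I will measure.

After confirming that AM22 and motavizumab recognize this strain's F, I will titrate particles against stabilized prefusion protein, using a noncompeting capture antibody. Each concentration is the standard concentration at a linear-range absorbance times the sample dilution factor matching it. AM22 divided by motavizumab gives the relative prefusion level.

Fixation cannot rescue refolded F, so I will request a fresh, cold, unsonicated harvest, timed by that ratio from around 60 hours. I will either use it that day or immediately test formaldehyde concentrations around 0.05%, for 12–24 hours at room temperature, with an untreated control. I want the middle of the range that retains both ratio and total F. Then I will dialyze into high salt, store at −80 °C, verify inactivation and recheck aliquots through the month.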